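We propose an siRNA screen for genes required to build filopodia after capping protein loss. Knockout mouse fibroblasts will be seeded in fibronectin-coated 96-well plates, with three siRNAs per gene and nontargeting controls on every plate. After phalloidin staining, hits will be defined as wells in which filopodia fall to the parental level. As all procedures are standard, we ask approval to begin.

This screen looks for the disappearance of a phenotype under one highly adhesive condition, without establishing that it is present there. Heavy adhesion can itself keep protrusions down, probably by drawing the membrane tight, leaving no gap between positive and negative controls.

Here even the nontargeting wells would be expected to meet the definition of a hit. Genes that really are required would be indistinguishable from the rest, and the library would be wasted.

I would defer approval until substrates have been compared. Capping protein knockout fibroblasts display numerous filopodia on bare glass or poly-L-lysine, but fibronectin obscures this and yields excess stress fibers and focal adhesions. Run a plate with parental cells and two knockout clones on all three surfaces, beginning with 0.01% poly-L-lysine for 30 minutes. Use the screen's own serum and timing, because deposited matrix can make glass more adhesive, and wash gently, because the knockouts attach poorly to the weaker surfaces. Proceed on whichever surface retains enough cells and clearly separates both clones from the parental line.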